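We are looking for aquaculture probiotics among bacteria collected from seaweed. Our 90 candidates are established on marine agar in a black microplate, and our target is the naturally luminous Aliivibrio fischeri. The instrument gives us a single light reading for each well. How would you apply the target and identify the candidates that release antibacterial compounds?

Most people would pour an agar overlay, but poorly diffusing compounds can leave a shining border of survivors that makes an active well look negative. Apply the target in 100 µL of marine broth instead.

Measure at 24 and 48 hours. Because mere competitors can reduce the glow, select only wells that have fallen to background, meaning no higher than the mean of target-free blanks plus four of their standard deviations. This rule is unproven for your organism, so verify it with known producers and nonproducers first.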